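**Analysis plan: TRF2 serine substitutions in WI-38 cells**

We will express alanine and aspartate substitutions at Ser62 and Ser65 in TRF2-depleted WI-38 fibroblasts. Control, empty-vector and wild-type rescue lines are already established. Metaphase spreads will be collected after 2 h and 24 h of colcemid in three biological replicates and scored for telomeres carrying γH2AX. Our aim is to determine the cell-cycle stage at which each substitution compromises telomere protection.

The conventional analysis would assign all 2 h foci to interphase. That requires mitotic deprotection to keep its roughly four-hour lag, which a single TRF2 substitution can apparently shorten. We will therefore also score untreated interphase nuclei from every line, confirming that knockdown raises their foci and rescue lowers them.

Within each assay and replicate, we will subtract the wild-type rescue mean from the mutant mean. A nuclear excess will mean that early metaphase foci may be inherited. A 2 h excess with normal nuclei will be classified as accelerated mitotic deprotection.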